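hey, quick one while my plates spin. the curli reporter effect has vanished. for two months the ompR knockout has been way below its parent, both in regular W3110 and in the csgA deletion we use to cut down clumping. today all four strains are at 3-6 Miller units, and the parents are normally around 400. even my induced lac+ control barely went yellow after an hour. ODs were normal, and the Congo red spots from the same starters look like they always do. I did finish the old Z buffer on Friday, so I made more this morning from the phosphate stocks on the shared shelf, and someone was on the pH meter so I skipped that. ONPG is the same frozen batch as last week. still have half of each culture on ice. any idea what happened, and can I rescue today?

It's almost certainly the new Z buffer, and yes, you can probably rescue today. Your lac+ control failed too and Congo red looks normal, so the assay is at fault. My bet is the pH, from a wrong or mislabeled phosphate stock. A pH strip will tell you in seconds: it should read 7.0.

Borrow working buffer or remake it from solids: 60 mM dibasic sodium phosphate, 40 mM monobasic, 10 mM KCl and 1 mM magnesium sulfate. Check the hydrates when weighing, confirm the pH, and add fresh beta-mercaptoethanol to 50 mM (about 0.35 mL per 100 mL).

Before using your samples, test the lac+ control in this morning's buffer and the replacement. If the replacement goes yellow within minutes, resuspend the iced cultures, reread the ODs and rerun everything. LacZ holds up fine for several hours in cells on ice. Discard the first set of numbers.

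If both stay pale, try fresh SDS and chloroform with a good vortex, then fresh ONPG. If you run out of time, pellet measured volumes, note the ODs and freeze at -80 °C to assay together tomorrow. And flag those shared stocks if the pH is off.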